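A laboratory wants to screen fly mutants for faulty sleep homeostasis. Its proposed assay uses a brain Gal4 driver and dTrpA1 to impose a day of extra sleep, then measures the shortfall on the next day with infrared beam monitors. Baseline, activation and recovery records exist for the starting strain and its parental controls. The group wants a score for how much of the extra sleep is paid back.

Recorded sleep combines baseline, temperature effects and the effects of activated cells. For either phase, isolate the last term with E = (experimental − its baseline) − (control − its baseline).

The driver may label both brain and ventral nerve cord. Assuming additivity for illustration, activation gives E₁ = B₁ + C₁ and recovery gives E₂ = B₂ + C₂, where B and C are their contributions.

The obvious score, −E₂/E₁, treats the shortfall as repayment. Yet B₁ > 0 and C₂ < 0 yield a positive score even when B₂ = 0, meaning that brain-induced sleep is never repaid. Parental controls lack both contributions and cannot separate them.

Adding tsh-Gal80 removes C, provided GFP imaging shows cord labelling lost and the target preserved. Run both versions together with their own controls, then test E(with Gal80) − E(without Gal80) separately for each phase.

If E₁ holds while E₂ rises to zero, the shortfall needs tsh-expressing cells and is no basis for a homeostasis score. If E₁ also shrinks, a true rebound might shrink with it. If both hold, repayment remains possible. Evidence for this dissociation is slim, so measure it before screening.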